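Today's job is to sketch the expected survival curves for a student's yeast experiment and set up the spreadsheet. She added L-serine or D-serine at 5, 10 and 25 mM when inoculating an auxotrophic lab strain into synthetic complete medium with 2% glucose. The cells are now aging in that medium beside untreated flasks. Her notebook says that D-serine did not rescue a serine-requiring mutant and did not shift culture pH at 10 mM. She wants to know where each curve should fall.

A hasty sketch would lay every D-serine curve on the untreated one and probably be wrong at two doses. Her checks address nutrition and pH, but D-serine can prolong survival without either explanation. Its mechanism is unknown.

At 5 mM I will draw L above D, with D near untreated. At 10 and 25 mM I will put D between L and untreated. I expect D's benefit to level off while L's keeps rising.

The spreadsheet needs a mean lifespan for each flask, taken as the area under its survival curve, and three differences with confidence intervals at every dose. L minus untreated is the total benefit, D minus untreated tests the control, and L minus D is the stereospecific advantage. Reporting only the last would undersell L-serine at the higher doses.

This ordering rests on one strain in one medium, so I will leave days off my sketch and let her counts locate the threshold. An osmolarity-matched control would help assess osmotic effects. Any later pathway mutants should be tested at both low and high doses.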